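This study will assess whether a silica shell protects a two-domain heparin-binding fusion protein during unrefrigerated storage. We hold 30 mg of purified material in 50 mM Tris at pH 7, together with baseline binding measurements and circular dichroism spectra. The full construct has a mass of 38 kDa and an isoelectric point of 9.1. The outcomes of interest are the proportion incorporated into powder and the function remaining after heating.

Incorporation into silica tends to follow the charge of the whole protein. Fusions that are acidic or near neutral overall can fail in Tris despite having a basic domain, and those warrant starting in glycine. Our value of 9.1 describes the entire construct, so we will retain standard Tris.

A routine 1 mL pilot at 1 mg/mL and a protein-free blank will each receive prehydrolysed tetraethyl orthosilicate at 1:50. One hour later, we will pellet the solids at 14,500 × g and wash them with water. Incorporation will be calculated as one minus the fraction of input protein found in the supernatant and wash. The main batch will then be collected on 0.7 μm glass fibre, with its filtrate assayed, and washed and dried for 24–48 hours.

Powder and untreated solution will undergo either seven days at 37 °C or 2.5 hours at 95 °C. Following fluoride release, with hydrofluoric acid precautions, and buffer exchange, we will compare samples with unstressed protein by binding activity, SDS-PAGE, circular dichroism and light scattering.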